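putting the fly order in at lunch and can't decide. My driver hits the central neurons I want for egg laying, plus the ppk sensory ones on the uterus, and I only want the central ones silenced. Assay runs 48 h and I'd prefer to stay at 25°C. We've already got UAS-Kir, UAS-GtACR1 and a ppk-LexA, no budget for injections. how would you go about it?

Order LexAop-Gal80, drive it with your ppk-LexA, and silence with UAS-GtACR1. Gal80 will block Gal4 in the uterine sensory neurons while leaving the central ones available, all at 25°C and without injections. Bloomington has 8XLexAop2-Gal80 insertions on the second and third chromosomes, so get both for flexibility, plus a LexAop reporter and UAS-GFP if you lack them.

I prefer GtACR1 because the females can develop and mate with the neurons working normally. Rear them in the dark, feed adults about 0.4 mM all-trans-retinal for three days, and keep retinal in the assay food. Mate them before the lights go on, then start with green light around 530 nm at 10 to 20 µW/mm² and use the lowest intensity that works. Measure the temperature inside the chamber, and give the parental controls the same light and retinal, since illumination itself affects laying.

The main uncertainty is whether inhibition holds for 48 hours, so pilot it with fresh plates and egg counts every 12 hours. If the effect fades, or the light upsets the controls, use Kir with the same Gal80 arrangement. It gives sustained silencing with no hardware, but also acts during development, so check that those females are healthy and have mated.

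Before the real experiment, cross in UAS-GFP and confirm that the uterine neurons go dark while the central ones stay labelled. Not every ppk line covers the same cells, and the LexAop reporter will show whether yours reaches the right ones. If it does but suppression is incomplete, add the second Gal80 copy. Should laying drop, dissect a few females, since an egg lodged in the oviduct points to a transport problem that counts alone would miss.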